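About a week after tamoxifen deletes an essential gene in mouse sperm precursors, most surviving target cells may still contain its protein. Those that lost it have died, leaving those that escaped deletion. Collecting within the first few days reveals the knockout. Any late sample can conceal an event whose products do not last.

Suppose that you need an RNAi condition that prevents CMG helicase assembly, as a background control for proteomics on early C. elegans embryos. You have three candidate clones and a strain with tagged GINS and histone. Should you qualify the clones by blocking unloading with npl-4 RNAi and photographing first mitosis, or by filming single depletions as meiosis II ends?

The photograph records only what endures, and so can miss what formed. Assembled but inactive helicases may drop out of it as the deficient cells drop out of the testis, although their instability is unproven. Depleting the activator SLD-2 does leave little mitotic CMG despite earlier GINS recruitment. Your supposedly helicase-free control could thus contain helicases.

Because mitotic loss does not certify an assembly block, use the film.

1. Omit npl-4 RNAi, and include untreated, cdc-45 RNAi and mcm-10 deletion controls.
2. Follow the female pronucleus from the end of meiosis II. Either defect delays decondensation.
3. Reject clones that leave GINS on the condensed chromosomes, which suggests failed activation.
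4. Accept those giving a delay without chromosomal GINS, provided that licensing and nuclear GINS are normal.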